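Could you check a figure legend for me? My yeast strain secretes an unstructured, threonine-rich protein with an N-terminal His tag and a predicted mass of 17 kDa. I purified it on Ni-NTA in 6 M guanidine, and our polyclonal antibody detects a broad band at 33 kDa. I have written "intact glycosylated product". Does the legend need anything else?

Hold back the word "intact". Yeast proteases cut unstructured chains, and O-mannosylation can make a fragment run far above the whole protein's predicted mass. Tagless pieces can copurify even in guanidine, probably through native histidine clusters, so look for those in your sequence.

Have the 33 kDa band Edman sequenced. Compare anti-His and polyclonal blots, ideally adding a C-terminally tagged construct, and inspect a stained gel for small pieces. An internal start means truncation. Until both ends are confirmed, write "immunoreactive band at an apparent 33 kDa, possibly truncated".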